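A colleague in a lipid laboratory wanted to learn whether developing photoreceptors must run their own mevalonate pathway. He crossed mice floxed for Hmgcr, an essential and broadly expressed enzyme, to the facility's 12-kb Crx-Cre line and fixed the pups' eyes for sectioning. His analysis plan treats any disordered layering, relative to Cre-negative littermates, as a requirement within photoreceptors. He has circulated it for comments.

This cross cannot support that interpretation. The 12-kb driver also deletes in pigment epithelium and parts of the brain, so retinal whorls could reflect injury beyond the photoreceptors. Littermate controls cannot separate those effects. He should repeat the cross with the 219-kb BAC-Crx-Cre, confirm with a tdTomato reporter that photoreceptors recombine while pigment epithelium does not, and assess layering at postnatal day 9. Layers may then be intact even if outer segments fail. The precedent is only one gene pair, so his own sections must settle the answer for Hmgcr.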